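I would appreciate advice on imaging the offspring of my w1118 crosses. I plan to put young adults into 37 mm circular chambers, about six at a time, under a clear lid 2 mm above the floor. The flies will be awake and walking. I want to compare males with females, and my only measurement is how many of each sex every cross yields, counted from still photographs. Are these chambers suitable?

Yes, they suit the job. A 2 mm lid is a concern when walking is the measurement, because it changes locomotion compared with 3 mm, and does so more in females than in males. Your measurement is a count from a photograph. A female who takes a more winding path is still one female, so altered walking cannot change your answer. The shallow space helps by limiting overlaps and keeping the flies near one focal plane.

Collect all the offspring from each cross over the same period, and label every chamber load with its cross. Focus on the flies, light the chamber evenly, and use an exposure short enough to freeze movement. Check that the magnification lets you tell the sexes apart. Take several pictures of each load and score one in which every fly is clearly visible, retaking it if any are obscured. Move counted flies into a separate vial so that none is counted twice.

Add up the males and females for each cross, and keep the 2 mm lids.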